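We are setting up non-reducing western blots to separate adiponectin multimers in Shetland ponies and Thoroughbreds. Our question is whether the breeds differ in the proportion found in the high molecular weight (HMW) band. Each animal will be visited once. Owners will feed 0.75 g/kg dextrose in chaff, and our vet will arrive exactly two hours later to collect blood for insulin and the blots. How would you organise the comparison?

The HMW share of equine adiponectin increases after a glucose meal. HMW concentration can climb by up to about half on average in two hours while the total appears steady, and a blot will inherit that shift from the plasma. Identical timing does not protect you, because ponies, lighter animals and mares tend to show larger rises. You could mistake different meal responses for a resting breed difference.

Have the vet arrive before the meal. After at least three hours without hay or concentrates, collect plasma for the blots, baseline insulin and glucose. Then feed the dextrose and collect again at two hours for insulin and glucose.

Using the pre-meal plasma, divide the HMW signal by the summed adiponectin signals in each lane. Mix breeds across gels and account for sex when comparing them.

To see how large the shift is on your blots, run some same-day pairs side by side and test the two-hour minus pre-meal differences with a Wilcoxon signed-rank test. Adjusting late samples for insulin is unlikely to rescue them.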